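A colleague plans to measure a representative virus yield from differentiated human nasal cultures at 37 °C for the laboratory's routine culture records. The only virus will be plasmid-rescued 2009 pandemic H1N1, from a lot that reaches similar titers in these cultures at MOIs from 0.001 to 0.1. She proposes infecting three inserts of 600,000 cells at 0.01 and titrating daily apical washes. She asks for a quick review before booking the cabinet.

A lone MOI of 0.01 deserves a second look when it is used to rank viruses whose stocks have different histories. In nasal cultures, a passaged isolate can give flattened curves at 0.01 and 0.1 and appear inferior to a rescued virus that it equals at 0.001. Such comparisons call for all three doses, followed by an independent stock of the same sequence if a deficit appears only at the upper ones.

This plan involves one rescued virus, and its lot reaches similar titers over that whole range in the same cultures. There is no ranking to overturn, and moving the dose tenfold either way would give her about the same yield. Extra doses or a second stock would use up inserts without changing the entry in the records.

Her inoculum is 0.01 multiplied by 600,000 cells, or 6,000 TCID50 per insert. She should keep wash volumes and collection times consistent and record the lot and dose beside the yield. The plan should go ahead at 0.01 as written.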